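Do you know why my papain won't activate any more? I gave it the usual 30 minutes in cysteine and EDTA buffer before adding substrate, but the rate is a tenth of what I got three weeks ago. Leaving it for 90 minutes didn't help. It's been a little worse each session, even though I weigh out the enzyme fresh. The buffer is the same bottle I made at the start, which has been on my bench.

The cysteine in your buffer has almost certainly oxidised. Papain needs its active-site thiol reduced, and dissolved cysteine turns into cystine in air over hours to days, even with EDTA. That explains both the steady decline and why longer activation doesn't help.

1. Make fresh buffer at your usual pH (typically 6 to 6.5) with 1 to 2 mM EDTA. Add solid cysteine to 5 mM just before use and recheck the pH, since the hydrochloride is acidic.
2. Activate portions of one enzyme solution in old and new buffer for 30 minutes, then assay side by side. Recovery in the new buffer settles it. Keep fresh cysteine in the assay mixture too.
3. If both stay low, try 2 mM fresh DTT, in case the solid cysteine has deteriorated, and make fresh substrate.
4. If that fails, replace the papain. The powder can lose activity through damp, especially if opened cold, so let the container reach room temperature first.

If you have Ellman's reagent, you can check the old buffer in minutes. Diluted into the reagent at pH 8, it should give far less yellow than fresh buffer.

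From now on, refrigerate the buffer without cysteine and add that on the day. Repeat any measurements that matter from the intervening sessions, because the enzyme was probably only partly active.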